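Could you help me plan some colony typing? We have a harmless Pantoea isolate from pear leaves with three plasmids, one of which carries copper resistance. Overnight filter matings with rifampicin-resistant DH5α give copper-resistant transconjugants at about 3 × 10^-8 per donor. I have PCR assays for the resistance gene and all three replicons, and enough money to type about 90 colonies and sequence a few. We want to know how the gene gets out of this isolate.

Divide those 90 colonies among three counterselectable recipients: DH5α, HB101 and a non-K-12 laboratory strain. At your frequency, selection may be catching transpositions or plasmid fusions, and the recipient can determine which you recover, even among recA⁻ strains. Ninety DH5α colonies could agree perfectly while hiding another route.

Grow four independent donor cultures and mate each with all three recipients. Type about 30 colonies per recipient, spread across matings, for the gene and every replicon. Evidence for recipient effects is limited and varies between labs, so check by tabulating each strain separately. Add a fourth if they disagree.

Compare long reads of each product with the donor's plasmids. A slightly enlarged plasmid that gained the gene suggests transposition, while two replicons on one molecule indicate fusion.

Next, transform each product into one plasmid-free host and mate it with both a common recipient and its original recipient. A large rise in frequency suggests that rearrangement limited the first round. No transfer suggests a missing helper. Confirm dependence by testing the original copper plasmid alone, with that helper and with a transfer-defective version, reporting detection limits.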